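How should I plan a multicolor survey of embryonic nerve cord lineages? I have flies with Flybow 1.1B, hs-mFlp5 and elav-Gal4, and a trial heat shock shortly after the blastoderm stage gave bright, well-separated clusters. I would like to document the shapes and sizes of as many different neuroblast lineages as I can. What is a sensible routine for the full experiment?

The most useful change is to add a second group of embryos that is shocked later. The color appears to switch only once a neuroblast has left the neuroectoderm, and often after it has divided once. Your trial conditions will consequently favor early neuroblasts, leaving roughly a fifth of the lineages hard to find.

1. Make one-hour egg collections at 25°C and assign each plate to an early or a late group. Every plate gets just one shock.
2. Treat the early group at stages 5–8, about 2.5–3.5 hours after laying. Treat the late group at stage 11, about 6–7 hours after laying.
3. For either treatment, seal the agar plate and put it in a 37°C bath for 28 minutes. Tune the duration so that clones remain separable.
4. Limit further recombination at 14.5°C, allowing 16–18 hours for the early group and 20 hours for the late group.
5. Brighten the fluorescence by returning them to 25°C for 5.5 hours and 2 hours, respectively.
6. Image living embryos at stages 16–17, with the default GFP as your map of cortex and neuropil.
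7. Name clones from their positions and axon routes. Use the early group for early lineages, since later labeling omits more of their progeny.
8. Keep a count for each lineage in each group. When one remains rare, shift the shock toward its delamination before imaging more embryos.

Be careful when reporting sizes, because even early clones often lack their oldest neurons. An NB4-2 clone will usually have no RP2, for instance. Compare with dye-filled references and list what is absent, or use DiI on single neuroectodermal cells if you need full counts.

These windows are practical starting points based on indirect evidence, and some lineages may escape both. Your running counts will show how well they suit your stocks.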